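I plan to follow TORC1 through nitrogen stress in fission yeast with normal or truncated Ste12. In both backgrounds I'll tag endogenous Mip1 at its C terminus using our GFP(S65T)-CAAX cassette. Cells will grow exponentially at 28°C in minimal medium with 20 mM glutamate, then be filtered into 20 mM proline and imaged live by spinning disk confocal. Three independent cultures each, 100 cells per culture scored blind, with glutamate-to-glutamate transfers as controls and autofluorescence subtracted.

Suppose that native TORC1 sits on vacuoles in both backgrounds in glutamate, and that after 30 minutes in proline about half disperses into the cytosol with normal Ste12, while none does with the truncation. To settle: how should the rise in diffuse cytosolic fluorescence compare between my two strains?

Cytosolic fluorescence can rise only if tagged Mip1 is free to leave membranes. This cassette ends in a CAAX motif, which is prenylated and anchors the fusion to membranes, often the plasma membrane. Mip1 may therefore be misplaced even in glutamate, and it should stay tethered when proline would release native TORC1. Since every copy is tagged, signalling could also change. The glutamate transfers can't recover movement that the tag prevents.

To see the supposed difference, I need to retag with GFP lacking CAAX and confirm that the fusion functions. As designed, both strains should show little or no rise in diffuse cytosolic fluorescence.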